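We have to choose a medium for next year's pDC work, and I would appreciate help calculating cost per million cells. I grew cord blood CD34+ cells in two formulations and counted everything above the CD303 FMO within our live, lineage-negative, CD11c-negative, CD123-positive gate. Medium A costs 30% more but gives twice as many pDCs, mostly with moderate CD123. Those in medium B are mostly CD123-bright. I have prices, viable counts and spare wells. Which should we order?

Recount first, because the ranking could reverse. A's advantage comes from CD123-moderate cells, which can bind CD303 antibody nonspecifically, probably through CD64. An FMO misses this, and routine Fc blocking may not prevent it.

1. From each medium, test unblocked cells, your usual block, human IgG, TruStain FcX and, most importantly, IgG plus FcX. Include IgG plus monocyte blocker if you use a cyanine tandem.
2. Give each tube 2.5 µL per blocker in 50 µL total for 15 minutes at room temperature, then stain unwashed. Titrate the IgG.
3. Compare CD303 brightness and positivity in each CD123 subset, selecting the block that best suppresses moderate cells while sparing bright ones. Verify any surviving moderate signal by CLEC4C mRNA after sorting.
4. Calculate yield as viable count multiplied by the fraction of live cells that are CD123-high and still CD303-positive. Divide culture cost by yield in millions, and order whichever comes out cheaper.

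Some moderate cells may mature later, but that does not make them pDCs today. Evidence across protocols is thin, so check both media.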